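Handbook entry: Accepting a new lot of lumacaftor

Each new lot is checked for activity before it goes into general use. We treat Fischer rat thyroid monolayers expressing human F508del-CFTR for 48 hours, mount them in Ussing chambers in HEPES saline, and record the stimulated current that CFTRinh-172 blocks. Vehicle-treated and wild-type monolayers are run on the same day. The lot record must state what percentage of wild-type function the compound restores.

1. Put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, replacing 4.9 mM KCl, and set pH 7.4 at 37°C. Without phosphate, a good lot may give only about a quarter as much current.
2. Make any chloride gradient with sodium gluconate, because phosphate helps only when apical sodium is present.
3. Use these solutions for every group, and report 100 × corrected current/wild-type current beside the vehicle value.
4. Repeat any phosphate-free run before rejecting a lot. Wild-type current holds steady without phosphate, so normalizing leaves the shortfall intact.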